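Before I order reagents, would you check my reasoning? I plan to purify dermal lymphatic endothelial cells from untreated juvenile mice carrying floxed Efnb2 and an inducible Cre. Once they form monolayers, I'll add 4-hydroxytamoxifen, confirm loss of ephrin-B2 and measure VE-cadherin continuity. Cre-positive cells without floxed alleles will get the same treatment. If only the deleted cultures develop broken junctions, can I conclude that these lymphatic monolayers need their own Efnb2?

Junction images reflect both the genes in the stained cells and whatever surrounds those cells after deletion. In an animal, that includes the rest of the vessel network. In juvenile mouse ears, for example, Efnb2 deletion in collectors and blood vessels disorganizes buttons in capillaries that the driver normally spares, probably as a consequence of collector damage. Claims about a local requirement in those capillaries need a capillary-sparing deletion for comparison.

Your deletion happens after purification, in a dish. There is no collector downstream and no mutant blood circulation, so neither can account for a difference between your wells. The usual reading applies, whatever explains the ear phenotype.

Plate both genotypes at matching density and passage, and include vehicle-treated wells for each. Confirm lymphatic identity and ephrin-B2 loss, check viability and confluence, and score coded images from several independent isolations. You don't need another mouse line. If junctions break only after deletion, conclude that these cultured lymphatic monolayers require their own Efnb2, and go ahead with the order.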